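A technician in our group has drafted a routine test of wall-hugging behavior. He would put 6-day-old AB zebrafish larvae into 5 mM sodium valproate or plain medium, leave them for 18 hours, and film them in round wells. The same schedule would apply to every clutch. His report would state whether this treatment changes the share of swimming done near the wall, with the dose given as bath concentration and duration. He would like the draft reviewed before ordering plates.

Most people would simply compare treated larvae with controls and report what went into the water and for how long. That is the right approach here.

It becomes inadequate when a conclusion rests on how much drug is inside the animal. In AB larvae at 6–7 days, a 5 mM valproate bath produces a body level of a few percent of the bath after an hour, and that level is down by around two-thirds at 18 hours. Because labs have had differing results, anyone choosing a soak for its internal level needs to measure both times locally.

His question, however, is whether one fixed treatment changes behavior compared with its solvent. He neither ranks soak lengths nor assigns the effect to a tissue concentration. The answer stands whatever course the drug takes overnight, so the ordinary steps apply.

1. Divide each clutch at random between drug and plain medium, using several dishes per treatment so that one odd dish cannot decide the outcome.
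2. Match volume, larval density, starting pH, temperature and lighting between the groups.
3. Stagger the starts so that every dish gets 18 hours, and film treated and control larvae together.
4. Spread both groups across each plate and allow the same settling period.
5. Define the wall zone beforehand. Record total distance and general health as well, since overnight valproate reduces normal movement in these larvae, and sluggishness should not be read as a change in anxiety.
6. Divide distance swum in the wall zone by total distance, with a preset rule for motionless larvae. Compare treatments while accounting for dish and clutch.
7. Report the result as the effect of an 18-hour immersion in 5 mM sodium valproate, giving the strain, age and medium.

The draft is approved, and he can order the plates.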